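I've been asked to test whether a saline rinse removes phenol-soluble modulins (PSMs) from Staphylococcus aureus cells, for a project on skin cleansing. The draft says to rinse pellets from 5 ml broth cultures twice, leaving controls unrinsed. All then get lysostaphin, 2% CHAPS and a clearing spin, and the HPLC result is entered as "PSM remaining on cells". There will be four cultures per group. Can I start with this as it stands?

"Remaining" is a claim about everything on the cells, yet I'd be measuring after throwing some of their substance away. If a compound has an affinity for the waste, it vanishes from the result. I remember this from rhamnolipid extraction, where surfactant can leave the water without reaching the solvent, probably held in a protein layer between them.

My equivalent of that layer would be the lysed debris. Its proteins or lipids might take up amphipathic peptides, though that is conjecture. I'd understate the residue, and if it slipped below detection I might credit saline with a removal that my own preparation had caused.

So I won't start yet. Digesting first recovers less PSM than putting intact cells into CHAPS. That comes from just one strain, but I have no need to open cells to learn what is on them. I'll strike out the enzyme, vortex each pellet for 10 minutes in 300 µl of 6 M guanidine hydrochloride, and spin for 5 minutes at 20,000g. One lysate can serve as a gel control, against which my washes should show fewer protein bands at equal cell equivalents. It won't count as a total, and my results column will read "extractable surface PSM".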